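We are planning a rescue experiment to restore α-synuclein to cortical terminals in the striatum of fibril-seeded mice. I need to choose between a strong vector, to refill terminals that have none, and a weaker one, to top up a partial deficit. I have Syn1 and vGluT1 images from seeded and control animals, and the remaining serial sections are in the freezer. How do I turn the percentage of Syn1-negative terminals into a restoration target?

Stain your stored sections with a C-terminal antibody before choosing a vector, and base the target on the intensity loss that both antibodies support. Syn1 binds residues 91–99, at the edge of the fibril core, where aggregation may block access. It can make most terminals look empty when a distant epitope shows that most are only dimmer. That difference could reverse your choice.

1. Pair Syn1 with an antibody such as Syn9027, which binds residues 130–140. Verify both on knockout tissue if you have it.
2. From every mouse, stain two adjacent series, each with vGluT1 and one of the pair. This prevents cross-detection of primaries from the same host.
3. Confirm pathology with pSer129 on a third series, where it cannot compete with the C-terminal antibody. Discarding pSer129-positive terminals would not exclude masking.
4. Draw terminal outlines from vGluT1 only, and measure background-subtracted α-synuclein inside them. Count their density too, since terminals that have disappeared cannot be refilled.
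5. Fix a threshold for each antibody from its own negative control, and apply it to both groups. If control positive fractions differ much between antibodies, suspect unequal sensitivity. Repeat with higher and lower thresholds.
6. Average within each mouse. For each antibody, report the positive fraction and the percent deficit, 100 × (1 − seeded mean / control mean).

Carry both deficits into your planning. If both show partial dimming and most terminals keep C-terminal signal, the evidence favors a top-up. Treat loss seen only with Syn1 as possible masking, and leave it out of the target.

The evidence for masking is limited, and affinity or thresholds could also separate the antibodies, so compare them in your own tissue instead of borrowing a correction factor. Truncation can remove the C-terminal epitope as well. If your target concerns soluble protein specifically, you will need biochemical fractionation.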